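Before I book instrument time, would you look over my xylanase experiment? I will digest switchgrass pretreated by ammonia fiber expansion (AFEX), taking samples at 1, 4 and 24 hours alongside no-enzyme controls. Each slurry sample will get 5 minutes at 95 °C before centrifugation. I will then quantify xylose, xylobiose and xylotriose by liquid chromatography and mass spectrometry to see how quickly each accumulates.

A rushed time course with the enzyme left active would overstate early release, because digestion could continue while the samples wait. Your heat stop guards against that.

Heating does cause trouble in a neighboring experiment. When un-pretreated switchgrass or corn stover is incubated in buffer alone, five minutes at 95 °C substantially lowers the arabinogalactan and rhamnogalacturonan-I antibody signals in the liquid. You are counting small sugars by mass spectrometry, so your answer does not depend on antibodies binding soluble polysaccharides. Your grass is also pretreated. Switching to ice would leave you with intact xylanase in order to protect signals you are not measuring.

At each time point, withdraw well-mixed slurry into a tightly capped tube and heat it promptly. Cool it, centrifuge, filter the liquid and freeze it until the run. Treat the controls identically, quantify each sugar against its standard curve, and subtract the matching control. Book the instrument and keep the 5 minutes at 95 °C for every sample.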